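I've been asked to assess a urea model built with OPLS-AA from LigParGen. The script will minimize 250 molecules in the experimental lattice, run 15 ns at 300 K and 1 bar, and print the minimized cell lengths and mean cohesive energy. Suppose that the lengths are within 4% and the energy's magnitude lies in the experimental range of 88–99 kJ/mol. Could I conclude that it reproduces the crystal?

Both outputs are things a successful model should have, but a failed one might have them too. Whenever a prerequisite is scored as the achievement, some failures get counted as successes. Microbiologists meet this when they call a gene active because its repeat leaves the reading frame intact. One added amino acid can abolish detectable enzyme activity, though nobody knows why.

My cell lengths come from before any thermal motion. My energy says that molecules stick together, which they can also do in a jumble. Neither assays the function I care about, staying ordered, so my conclusion would be too generous.

For this model it would be wrong. LigParGen's molecule-specific charges make it effectively another force field than tabulated OPLS-AA, and their strength probably explains why urea goes dense and amorphous within 10 ns. That state binds about as strongly as the real crystal, so an energy near experiment is no evidence of order.

I'll save the trajectory, let the axes scale separately, and run tabulated OPLS-AA alongside. If the molecules are disordered and neither translate nor rotate, I'll report an amorphous solid and reject the model, whatever its energy.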